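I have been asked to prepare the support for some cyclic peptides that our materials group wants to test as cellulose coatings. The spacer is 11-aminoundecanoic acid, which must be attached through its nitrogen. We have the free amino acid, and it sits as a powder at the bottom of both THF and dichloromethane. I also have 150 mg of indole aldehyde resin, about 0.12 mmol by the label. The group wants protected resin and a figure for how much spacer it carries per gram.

A rushed preparation would probably give a low loading that I would blame on the resin or the greasy spacer, when the drying agent was responsible. The free amino acid can go on by reductive amination in 3:2 acetic acid/methanol, despite protonation, if I use an excess. In so much acid I would instinctively choose trimethyl orthoformate, but I should expect about a third of the loading that plenty of 3 Å molecular sieves would give. The cause is unsettled and the evidence thin, so I can run a small portion each way to check.

Here is my plan.

1. I will dissolve 2.4 mmol of spacer (20 equivalents) completely in 7.5 mL of glacial acetic acid.
2. I will add this to the resin and 5 g of sieve beads in 5 mL of anhydrous methanol, then shake it horizontally in a 50 mL polypropylene tube for 18 hours at 37 °C.
3. Before reducing, I will decant the resin from the sieves, rinsing them repeatedly with the same supernatant.
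4. The suspension gets 30 equivalents of sodium cyanoborohydride in 2.5 mL of anhydrous methanol and 18 hours of stirring at room temperature. Hydrogen evolves and HCN can form, so I must vent it in the hood and collect the liquids as cyanide waste.
5. I will wash out all sieve dust with methanol and dry to constant weight, since extra mass lowers the apparent loading.
6. After swelling in DMF, the resin gets Fmoc-OSu (3 equivalents) and DIPEA (9) for 2 hours, followed by DMF, methanol and generous dichloromethane washes.
7. I will protect the carboxyl with trityl chloride (2 equivalents) and DIPEA (10) in dichloromethane for 18 hours, then wash and dry.
8. Finally, I will treat a weighed sample with piperidine and read the absorbance, A, at 301 nm in a 1 cm cell. The figure to report, in mmol/g, is A × volume (mL) × dilution factor / (7.8 × sample mass in mg).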